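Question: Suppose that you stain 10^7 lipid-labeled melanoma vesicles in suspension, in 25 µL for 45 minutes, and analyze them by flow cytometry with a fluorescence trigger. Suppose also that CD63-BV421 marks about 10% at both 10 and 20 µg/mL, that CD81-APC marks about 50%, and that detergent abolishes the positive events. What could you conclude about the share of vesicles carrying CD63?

Model answer: The titration varies concentration alone, within one small reaction. A plateau shows only that the varied quantity has stopped helping, since another condition may still limit labeling. Here volume and vesicle number remain untested, so 10% is a lower bound. Calling the other 90% CD63-negative could misclassify many vesicles.

In this system, CD63 positivity can be about four times lower in 25 µL than in 100 µL, even though doubling the antibody does little. The explanation is unsettled. CD81 and CD9 escape the effect, so good CD81 staining is no reassurance.

I would repeat each marker's titration in both volumes, with inputs from 2.5 × 10^6 to 10^7 and matched isotypes. I would report the percentage once raising concentration, raising volume and lowering input all left it unchanged, noting that even 100 µL may label CD63 incompletely.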